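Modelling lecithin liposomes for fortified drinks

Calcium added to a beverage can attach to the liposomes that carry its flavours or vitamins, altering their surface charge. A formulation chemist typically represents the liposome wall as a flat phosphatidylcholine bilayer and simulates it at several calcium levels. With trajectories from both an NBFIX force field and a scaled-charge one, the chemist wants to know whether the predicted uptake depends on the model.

Measure uptake by coordination. In every frame, count each Ca²⁺ ion lying within 0.325 nm of at least one phosphate or carbonyl oxygen. Average the count, divide by the lipids in both leaflets, and plot it against bulk concentration (55.5 M times the ion-to-water ratio far from the membrane).

Density profiles are a poor substitute, since hydrated and lipid-bound ions occupy the same depths. NBFIX can greatly reduce binding to phosphatidylcholine while scarcely altering the profile. For blends containing phosphatidylserine, include its carboxylate oxygens, and do not presume that NBFIX binds less.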